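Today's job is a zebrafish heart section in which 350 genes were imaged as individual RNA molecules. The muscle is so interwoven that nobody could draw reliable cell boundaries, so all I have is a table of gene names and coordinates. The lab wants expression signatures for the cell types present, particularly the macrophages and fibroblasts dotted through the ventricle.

I can sum molecules into squares and unmix them by independent component analysis. My instinct is to use macrophage-sized squares, but those would hold sparse fragments, and components could collapse onto single genes. Unmixing tolerates mixed squares provided a cell type's markers rise together, so even 40 µm can recover scattered cells.

That starting width comes from mouse brain, so I need to check it in heart. I will grid at 10, 20, 30, 40, 60 and 90 µm, drop squares with under five transcripts, apply sctransform to all genes, and fit 100 FastICA components. After making each component's most extreme weight positive, I will retain those with kurtosis above 3.

The deciding measure is the number of contributors, meaning genes whose loadings lie at least three standard deviations from their component's mean. I will plot against width the fractions of components with one contributor and with at most three, then stay comfortably above the width where they shoot up. Finally, I will check that macrophages appear with several coherent markers.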